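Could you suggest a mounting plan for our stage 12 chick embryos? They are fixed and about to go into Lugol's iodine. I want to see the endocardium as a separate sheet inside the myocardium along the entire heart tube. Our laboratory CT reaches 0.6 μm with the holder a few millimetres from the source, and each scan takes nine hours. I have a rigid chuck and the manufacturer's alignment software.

The most useful addition is a reflective Mylar jacket. Nine hours of radiant heat at that distance can soften edges and collapse thin membranes. Your chuck steadies the tube and your software corrects shifts, but neither stops the tissue changing shape.

1. Take confocal images before staining if dimensions matter, because preparation can shrink lumens.
2. Embed each stained embryo in just-melted cocoa butter in a straw about 4 mm wide, and let it harden.
3. Cover the embryo's position with a few tight turns of the film, which absorbs few X-rays. Fasten it beyond the imaged region and confirm that a full revolution clears the source.
4. Once the mount has settled, repeat one projection after several minutes. If it has moved, add turns or back away from the source.
5. Scan, then segment by intensity. Expect a featureless background even though the butter is crystalline.
6. Look for a sharp, unbroken endocardium and verify it in sections.

Support for the jacket is only qualitative. Try a spare embryo with it and then without, since heat damage may persist.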